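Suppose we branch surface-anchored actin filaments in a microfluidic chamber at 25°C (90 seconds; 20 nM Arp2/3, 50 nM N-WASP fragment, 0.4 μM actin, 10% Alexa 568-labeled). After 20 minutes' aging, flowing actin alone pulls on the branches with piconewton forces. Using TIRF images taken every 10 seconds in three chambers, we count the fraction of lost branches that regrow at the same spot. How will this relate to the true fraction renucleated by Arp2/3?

Let's start with how quickly a replacement branch becomes visible. If we keep 0.4 μM actin in ordinary ATP buffer, a barbed end adds roughly three subunits per second, or 0.5 μm per minute. A new branch therefore takes about six frames to resolve, while the originals could reach roughly 10 μm if they grow throughout aging. Flow replenishes both actin and ATP, so neither runs out.

Could we miss branches that renucleate but are pulled off during that invisible minute? Drag scales roughly with length, so a flow putting 2 pN on a 10 μm branch puts only about 0.1 pN on a 0.5 μm one. Nearly unloaded young junctions typically last many minutes, so we should lose only a small minority before seeing them. The 10-second interval is also ample, because a long branch vanishing and a short one slowly emerging are easy to tell apart.

Could we instead overcount because a daughter snaps and regrows from an invisible stub? Breaking intact actin in tension takes roughly hundreds of piconewtons, far above our load. Bending and photodamage can weaken it, but with 10% label and intermittent imaging, breaks confined to the first few hundred nanometres should be rare beside failure of aged junctions.

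Finally, could a different complex nucleate at the same spot? Free Arp2/3 and activator wash out within seconds of switching solutions. Even if we generously allow stragglers to make one new branch per 10 μm of mother filament, the chance of one falling within our 0.3 μm spot is only about 3%.

We should therefore expect the counted fraction to closely approximate the true fraction renucleated by retained Arp2/3, at this actin concentration and force. We just need to follow each loss for two to three minutes, on a mother filament that remains in view.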